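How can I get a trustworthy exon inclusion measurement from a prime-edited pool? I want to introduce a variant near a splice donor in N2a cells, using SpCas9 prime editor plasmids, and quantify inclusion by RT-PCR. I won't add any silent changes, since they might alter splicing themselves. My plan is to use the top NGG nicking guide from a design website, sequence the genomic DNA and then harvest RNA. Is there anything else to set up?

Settle the nicking guide before collecting RNA. Indels near a donor can cause skipping that you would wrongly attribute to your variant, while low editing can hide a real effect. The website's top choice may be a PE3 guide, which nicks unedited alleles too and risks more indels.

Search the variant sequence yourself for edit-matching (PE3b) guides, allowing both NGG and NAG PAMs. NAG is usually omitted because SpCas9 recognizes it poorly. Even so, an NAG PE3b guide lifts editing modestly above the no-nick level at a site in a mouse cell line, leaving indels far below 1%. That edit includes silent changes, so the benefit may not carry over to your lone substitution.

To find out, transfect triplicate wells with the NAG candidate, your best NGG guide or a non-targeting guide. Use the same editor, pegRNA and total guide amount throughout. Count precise edits and indels, with untreated DNA as background.

Do the RT-PCR on the best-edited condition whose indels are too rare to explain a meaningful splicing shift, even if it has no second nick.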